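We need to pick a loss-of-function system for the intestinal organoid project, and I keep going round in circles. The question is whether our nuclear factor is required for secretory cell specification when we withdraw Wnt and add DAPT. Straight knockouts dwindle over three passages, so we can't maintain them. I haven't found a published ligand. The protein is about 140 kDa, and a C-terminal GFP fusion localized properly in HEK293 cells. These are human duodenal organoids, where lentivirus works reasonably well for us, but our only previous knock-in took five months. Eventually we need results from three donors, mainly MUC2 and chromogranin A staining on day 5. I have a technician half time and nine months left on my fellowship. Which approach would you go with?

I'd use doxycycline-inducible lentiviral CRISPRi (ZIM3 KRAB-dCas9) in selected pools. You can expand the organoids with the factor intact, and degron knock-ins in three donors won't fit into nine months.

- Test four guides in one donor, then take the best two and a non-targeting control into all three. Maintain selection to limit silencing.
- Start 0.5 to 1 µg/mL doxycycline three to four days before differentiation, aiming for over 80% knockdown.
- Stain for cleaved caspase-3 and Ki67 on days 0 and 2, since losing progenitors could mimic failed specification. If they suffer, induce later.

If knockdown is poor by month two, switch to inducible miR-E shRNA. If survival and specification remain inseparable, try a lentiviral, guide-resistant C-terminal dTAG fusion with endogenous knockout in one donor, checking that it rescues growth.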